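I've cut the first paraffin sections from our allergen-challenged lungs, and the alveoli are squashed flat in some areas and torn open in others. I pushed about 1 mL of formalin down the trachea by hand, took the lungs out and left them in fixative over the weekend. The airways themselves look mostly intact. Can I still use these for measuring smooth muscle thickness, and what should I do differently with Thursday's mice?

Probably, yes, since airway muscle tolerates uneven inflation better than alveoli do. Measure muscle area on alpha-SMA sections, normalised to basement membrane perimeter, which changes little with inflation. Score blind, use intact, near-circular airways, and don't pool them with Thursday's.

Hand pressure probably tore the alveoli, and leakage afterwards let others collapse. On Thursday, open the chest, tie in a tracheal cannula and run in 10% neutral buffered formalin by gravity from 25 cm above the lungs. An open syringe barrel on a stand works well.

After about five minutes, tie off the trachea as you withdraw the cannula, and fix for 24 hours before moving to 70% ethanol. Gauze on top keeps floating lungs submerged. If tears persist, try a fresh blade and a shorter float on the water bath.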